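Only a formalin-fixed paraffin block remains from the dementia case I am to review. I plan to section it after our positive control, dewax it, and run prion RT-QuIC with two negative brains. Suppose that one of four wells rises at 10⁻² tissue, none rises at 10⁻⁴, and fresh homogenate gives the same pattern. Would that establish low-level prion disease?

The claim would rest on a marginal signal, seen only at the highest input and reproduced from the same cutting session. Background can mimic such a signal, and contamination introduced early can be perfectly repeatable.

Single wells at 10⁻² are just what some laboratories see with dewaxed negative brain, cause unknown. Recurrence would make chance less likely, but seeds from our control block could explain both runs. I might give a family a false diagnosis, although a weak true case remains possible.

I would call it unresolved and recut, discarding the surface with one new blade and sampling with another. Better still, I'll cut every block that way from the outset. The call belongs at one dilution, chosen to distinguish known positives from dozens of matched negatives, with 10⁻⁴ tissue (1:1,000 of a 10% homogenate) tried first. If clean sections still react only when concentrated, I'll request immunohistochemistry.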